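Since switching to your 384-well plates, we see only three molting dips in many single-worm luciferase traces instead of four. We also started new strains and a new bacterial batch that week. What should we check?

My first suspect is the smaller well volume, which can leave worms short of food or oxygen before the fourth molt. Start by overlaying the traces on an old run to see which dip is missing, and check whether wild type is affected too.

1. If the last dip is missing and the stages get progressively longer, suspect well conditions. Cleared wells suggest starvation, while dense bacteria can deplete oxygen, and losses concentrated at the edges suggest evaporation. Try about 90 µL per well, if capacity allows, with OP50 near 1 g/L wet weight or more if it clears, a breathable seal and buffer in the outer wells. If the signal is still climbing at the end, record for another 24 hours.

2. If the first dip is missing but the others are on time, the dim L1 signal is probably lost in background. Plot on a log scale, use opaque white plates, check the plate definition and read height, and integrate for 0.5 to 1 second. Keep reads no more than about 10 minutes apart.

3. If all strains are slow or arrested in both plate formats, suspect the bacteria. Grow a fresh culture from a single colony, wash it, and match your previous concentration.

4. If only the new strains are affected, three molts may be real, as in precocious lin-14 or lin-28 mutants. Look for adult alae and vulval development after the third dip. A dimmer reporter could also hide the first molt. If a steep rise replaces the fourth dip, the worm may have attempted that molt but failed to shed its pharyngeal cuticle, as can happen in lin-28; lin-46 doubles. Check worms from those wells for old cuticle attached at the mouth before scoring three molts.

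The quickest decisive test is to run your old control strain and one new strain in both plate formats, each with the new bacteria and a trusted batch, using about 12 worms per condition. Before discarding the current plate, look in the affected wells, since gravid adults point to a missed dip or skipped molt, whereas larvae point to delay or arrest. If the small wells remain unreliable, return to 96-well plates at 200 µL.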